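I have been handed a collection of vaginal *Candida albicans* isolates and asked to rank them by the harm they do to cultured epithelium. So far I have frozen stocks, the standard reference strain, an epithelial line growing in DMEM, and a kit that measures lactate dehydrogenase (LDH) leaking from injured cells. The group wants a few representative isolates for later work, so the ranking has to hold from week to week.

I should run these infections in RPMI-1640 without serum or phenol red. Staying with DMEM would be convenient, but without serum it leaves most vaginal isolates as yeasts or short germ tubes. Damage comes from hyphae and their toxin, candidalysin, so I could end up ranking noise. The reference strain would give me no warning, since it filaments well enough to injure cells anyway. Adding serum would only bring background LDH and push even poor filament formers into hyphal clumps.

My procedure will be as follows.

1. I will seed about 5 × 10⁴ cells per well in 96-well plates and grow them to confluence in RPMI with 10% serum.
2. I will leave them overnight in RPMI without serum.
3. I will replace that with 100 µL of serum-free, phenol red-free RPMI.
4. I will add 100 µL of yeasts at 5 × 10³/mL in the same medium. That gives 500 yeasts for 5 × 10⁴ cells, or one per 100. Every plate also gets reference wells and uninfected wells.
5. After 24 hours at 37°C in 5% CO₂, I will centrifuge gently and measure LDH in the supernatant.
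6. I will calculate relative damage as 100 × (isolate − uninfected)/(reference − uninfected).

Values around a tenth to a third of the reference would be ordinary. These conditions rest on experience with A431 cells, and the dose is workable without being a proven optimum, so a small pilot comes first. I need to see intact uninfected monolayers, hyphae in infected wells, and isolates that repeatedly clear background. If only the reference does, I will suspect my setup.

I will pick representatives by their damage across independent runs, because neither hyphal counts nor patient symptoms are dependable substitutes.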